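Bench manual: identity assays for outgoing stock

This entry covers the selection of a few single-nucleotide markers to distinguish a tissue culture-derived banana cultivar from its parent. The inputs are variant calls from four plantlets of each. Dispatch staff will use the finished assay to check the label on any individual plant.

1. Confirm the purpose. Demanding agreement can erase megabase-scale losses when you are surveying a mixed line for them. This job needs identifying point markers, so variants confined to some plants are unwanted anyway.
2. Keep well-covered variants present in every cultivar plantlet and absent from every parent sample. A marker carried by only part of the stock would misidentify the remainder.
3. Test candidates in DNA from independent plants, because four plantlets can agree by chance.
4. Build the assay from the markers that classify all those plants correctly.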